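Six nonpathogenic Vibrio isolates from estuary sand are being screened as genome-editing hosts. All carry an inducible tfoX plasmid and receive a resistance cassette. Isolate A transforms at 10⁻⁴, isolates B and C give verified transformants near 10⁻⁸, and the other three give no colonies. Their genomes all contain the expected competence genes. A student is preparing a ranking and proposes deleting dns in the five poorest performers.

A hasty ranking could underrate B and C more than 100-fold by mistaking a regulatory shortage for low capacity.

**1. What should precede the deletions?**

Test an inducible tfoX-qstR operon, because comEA, comEC and comM also require QstR. Run it beside tfoX and empty vector in all six isolates, with replicates receiving 300 ng of donor bearing isolate-specific 3 kb arms. Compare log frequencies of resistant colonies per viable cell, reporting zeros as below 1/(viable cells screened).

**2. Which rankings might change?**

B and C are likeliest to rise, which would suggest limiting QstR. A should barely move, and the negative isolates may stay negative. The rescue has a narrow evidence base, so each isolate needs testing.

**3. What if an isolate stays weak?**

Check a LuxR-responsive reporter at high density. If it is dim, consider deleting luxO, then recheck growth and production. For unresolved cases, compare induced and uninduced competence transcripts, since gene presence proves little. Widespread failure to induce favors another host, while normal induction directs attention to Dns.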